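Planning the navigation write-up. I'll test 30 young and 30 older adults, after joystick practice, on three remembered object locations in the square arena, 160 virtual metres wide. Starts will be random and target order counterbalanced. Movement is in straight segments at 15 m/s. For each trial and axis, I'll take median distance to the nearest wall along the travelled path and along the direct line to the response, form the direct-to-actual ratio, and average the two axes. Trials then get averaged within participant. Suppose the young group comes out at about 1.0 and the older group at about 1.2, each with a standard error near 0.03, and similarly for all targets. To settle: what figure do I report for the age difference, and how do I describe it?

Let's put the direction on the board first. We divide the direct line's wall distance by the travelled path's, so a value above one means the person stayed nearer the walls than the direct route would have taken them. Because that line ends at their own response, misremembering a target as near a wall doesn't itself raise the ratio.

Now, could averaging ratios manufacture the gap? Halving the wall distance scores 2 and doubling it scores 0.5, so scatter alone lifts the mean. To get all the way to 1.2, we would need a standard deviation of roughly 0.6 in the log ratio, meaning paths routinely differing from the direct line by a factor of 1.8 either way. That is a lot for practised people moving in straight segments. Occasional near-zero denominators could also do it, but they would tend to inflate the older group's standard error, and ours match. Some inflation is plausible, and a mean log ratio would show how much, but it is unlikely to be the whole effect.

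We should also ask whether being nearer the walls means seeking them. Direct lines often cross the middle, where a detour in either direction brings us closer to a wall. Wandering could therefore contribute, which leaves the description of the paths intact but limits what we say about intent.

So we report an age difference of 0.20 in the direct-to-actual ratio, with a standard error of about 0.04 and a 95% confidence interval of roughly 0.12 to 0.28. We describe older adults as travelling nearer the walls than their direct routes, for all three targets, while young adults showed no net shift. We avoid saying "20% closer", because the reciprocal of 1.2 corresponds to about 17% closer, and even that is only approximate for an average of ratios.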